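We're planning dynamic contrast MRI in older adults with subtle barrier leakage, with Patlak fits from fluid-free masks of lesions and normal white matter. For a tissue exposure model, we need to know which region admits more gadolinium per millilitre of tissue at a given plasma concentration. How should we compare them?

Your regions may differ in exchange area, and more area means more transfer even through identical walls. That complicates claims about permeability, which the Patlak slope blends with vessel surface. Those claims call for checking plasma volume, on which lesion findings are mixed, and showing contrasts with and without it. Even then, wider vessels hold extra plasma per unit surface, so adjustment can hide leakier walls.

You, though, want entry per millilitre of tissue, and gadolinium counts equally whether extra surface or greater permeability let it in. The unadjusted slope is exactly that quantity. Compare slopes within participants, and report the paired difference with its confidence interval.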